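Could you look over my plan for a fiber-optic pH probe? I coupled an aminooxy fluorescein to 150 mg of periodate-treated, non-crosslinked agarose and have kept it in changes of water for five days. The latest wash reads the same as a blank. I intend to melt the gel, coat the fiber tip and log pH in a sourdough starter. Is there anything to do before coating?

Dissolve the agarose completely in 20 mL DMSO, precipitate it with acetone and soak the solid overnight in 200 mL acetone, then rinse and dry it, all shielded from light. Despite blank washes, much of the dye can remain unbound for weeks, and its escape would mimic a pH change.

Before coating, recast some gel, photobleach several spots on a confocal microscope and watch for about 500 seconds, following one for 1–2 hours. The share of bleached intensity that returns estimates the mobile fraction. Repeat the purification unless it is indistinguishable from zero.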